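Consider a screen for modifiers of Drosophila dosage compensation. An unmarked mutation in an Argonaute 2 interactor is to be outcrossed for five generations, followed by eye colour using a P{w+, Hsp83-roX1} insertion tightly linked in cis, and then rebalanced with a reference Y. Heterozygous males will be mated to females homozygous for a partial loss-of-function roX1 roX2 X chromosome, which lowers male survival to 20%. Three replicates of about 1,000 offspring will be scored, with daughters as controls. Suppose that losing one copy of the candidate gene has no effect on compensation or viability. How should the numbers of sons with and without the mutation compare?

Follow the marked chromosome from the father to the sons you count. Assuming it is an autosome, half his sons inherit it, and all receive their mother's roX1 roX2 X. Tight linkage keeps the insertion with the mutation through outcrossing, and rebalancing does not remove it. Virtually every mutant son therefore also carries Hsp83-roX1, while his brothers do not.

That insertion supplies more than eye colour. It makes roX1 RNA, which can assemble with MSL proteins and act on the X even when transcribed from an autosome. Because roX1 and roX2 are largely redundant, this replaces the very function your sensitized males lack. Rescue would have to be almost absent for the classes to match, whereas substantial rescue is expected. Daughters cannot correct for it, since they do not need roX RNA.

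Background from the outcrossing strain could also shift survival. However, unlinked variants segregate equally into both classes of sons, and the reference Y is shared. Linked variants or a balancer could contribute, but are unlikely to rival direct replacement of roX1.

Sons with the mutation should therefore greatly outnumber those without, by up to about fivefold, even though the mutation does nothing. With full rescue, 1,000 adults would include roughly 310 mutant sons, 60 non-mutant sons and 310 daughters of each class. Partial rescue would narrow the gap, but still mimic suppression. Recombine the insertion away and follow the mutation by PCR or an inert marker, and cross the insertion alone to measure its rescue.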